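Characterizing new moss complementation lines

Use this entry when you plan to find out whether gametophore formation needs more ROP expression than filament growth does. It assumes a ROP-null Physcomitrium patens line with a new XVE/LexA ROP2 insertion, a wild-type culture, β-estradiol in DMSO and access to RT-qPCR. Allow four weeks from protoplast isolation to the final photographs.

1. Put most doses below 1 nM: use 0, 0.02, 0.2, 0.4 and 0.9 nM, plus 1 µM. Tenfold steps can jump over whole stages, while some lines need micromolar induction. Include wild type on DMSO and on 1 µM to reveal treatment effects.
2. Obtain protoplasts, for example after preculture on 1 nM, which makes isolation possible. Give them two days on PRMB, then transfer to dosed BCDA.
3. Score shape, length and caulonemata five days after isolation. Move colonies to ammonium-free BCD at unchanged doses and count gametophores at week four. Confirm that uninduced colonies look null, to exclude lingering induction.
4. Judge low thresholds by morphology. Transcripts are scarcely detectable there, and our money is on the increases being too small for RT-qPCR.
5. Compare RNA at the highest two doses before recording saturation or failure. If 1 µM adds expression or rescue, titrate down to 1 nM.
6. Where low doses differ, have a first go at tighter spacing. Rank gametophores as more demanding only if they need a higher dose than filaments.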